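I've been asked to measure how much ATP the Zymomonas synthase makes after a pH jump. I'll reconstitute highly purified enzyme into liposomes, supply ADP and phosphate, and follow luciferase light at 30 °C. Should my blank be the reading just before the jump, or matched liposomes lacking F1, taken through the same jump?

The second option removes a component and credits it with everything that disappears. That overstates its role whenever the removal also disables something else feeding the signal. I'm reminded of a secretory protein, where acidic substitutions aimed at an export motif can also prevent sugar attachment next door.

In starved Zymomonas cells this would be a real concern, since deleting F1 also weakens ATP production from glucose, making a flat acid trace inconclusive. But there has to be a second ATP source to lose, and my liposomes contain no glycolytic enzymes or other metabolism.

So I'll use the liposomes lacking F1. Unlike the earlier reading, they also capture what mixing and the pH change do to the light output. I'll calibrate with known ATP and subtract their trace.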